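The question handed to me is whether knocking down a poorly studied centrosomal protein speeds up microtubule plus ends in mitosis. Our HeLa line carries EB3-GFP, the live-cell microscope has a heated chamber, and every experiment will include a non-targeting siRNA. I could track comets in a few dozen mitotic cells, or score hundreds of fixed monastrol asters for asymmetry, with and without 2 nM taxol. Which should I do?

Transfection itself might disturb the cells, but the non-targeting control accounts for that.

The real choice is between measuring a rate and inferring it from a shape. A proxy earns its convenience only if the opposite situation would look different, and large numbers cannot repair one that fails this test.

With asters, I would take taxol-rescued asymmetry to mean faster growth, and then call the protein a growth restraint. Yet that pattern can follow depletion of an assembly promoter too. Its cause is unknown, and even then individual ends might accelerate indirectly. Since other labs get mixed results, I need to check what happens in our cells.

So I'll track comets. Rescued asymmetry would implicate the protein in spindle microtubule dynamics, but could not by itself supply a speed or a role. I'll film control and depleted cells at the same mitotic stage at 37 °C and compare mean comet speeds per cell. Asters can then serve as support. Before saying that the protein itself promotes or restrains assembly, I'll also want spindle regrowth after an hour on ice to agree with a polymerisation assay using purified protein.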